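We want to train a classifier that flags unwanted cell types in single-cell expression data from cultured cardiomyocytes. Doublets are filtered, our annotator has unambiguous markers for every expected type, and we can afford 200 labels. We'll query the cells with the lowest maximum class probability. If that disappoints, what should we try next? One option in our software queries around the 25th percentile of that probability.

Unreliable labels are the obvious suspect, but your unambiguous markers make them unlikely.

Look instead at what that option does, which is to swap the end of a ranking for a thin strip inside it. A learner confined to such a strip is denied both its worst confusions and a representative view, and this probably explains why it can learn less than it would from chance examples.

Your scale runs backwards, so the 25th percentile of confidence is the 75th of uncertainty. On filtered data, querying there performs below random sampling. Rare contaminating types may be just what it passes over, making a culture look purer than it is.

Don't use that setting as a gentler fallback. Continue with the ten lowest-confidence cells per round, and remove any remaining artifacts by inspecting them individually. If results disappoint, check whether every expected type has been labeled, and add strong marker-expressing cells for any that are absent. Test even a slightly softer cutoff against random selection on reference labels before adopting it.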